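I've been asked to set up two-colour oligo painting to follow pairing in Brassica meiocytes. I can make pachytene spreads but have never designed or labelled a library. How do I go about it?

The simplest route is to buy two amplifiable pools and label them by reverse transcription.

1. Run Chorus2 on your genome, filtering repeats with shotgun reads. Exclude oligos matching paralogues or homoeologues, since Brassica genomes are anciently triplicated.
2. Choose 45-mers at about one or two per kb, as pachytene chromosomes need dense coverage. Give each pool its own primer sites.
3. Amplify by limited-cycle PCR, transcribe with T7, reverse transcribe with biotin- or digoxigenin-labelled primers, then remove the RNA.
4. Hybridise about 200 ng per colour per slide overnight at 37°C, and detect with fluorescent streptavidin and anti-digoxigenin.

Test on root-tip spreads first, and clear meiocyte cytoplasm with pepsin. Both homologues will paint the same colour. For only a few experiments, buy the pools ready-labelled.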